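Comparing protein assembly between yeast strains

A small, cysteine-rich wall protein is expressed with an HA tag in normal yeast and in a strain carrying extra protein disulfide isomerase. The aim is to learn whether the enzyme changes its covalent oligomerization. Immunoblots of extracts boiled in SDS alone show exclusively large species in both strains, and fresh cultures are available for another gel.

Find a reductant dose that converts only part of the normal strain's protein to monomer, and compare the strains there. A subunit remains in an oligomer until its last connecting disulfide breaks. Untreated samples can therefore look alike despite unequal crosslinking, while complete reduction erases the distinction. Between these extremes, the more heavily linked material should persist longer.

To locate that dose, lyse with N-ethylmaleimide and distribute each extract into SDS buffers containing 0, 1, 4, 10 and 30% β-mercaptoethanol. This unvalidated series needs adjusting for each construct. It extends so high because 4%, ample for most proteins, can be an intermediate dose for one crowded with cysteines. Hold protein concentration, incubation time and temperature constant, as each affects how far reduction proceeds.

Load the strains in pairs, separating the non-reduced pair from the others with a reductant-free negative control. Blot the whole gel and divide oligomer signal by the sum of monomer, dimer and oligomer. Trust this indirect index of crosslinking only if it falls with dose and the strains keep their order across informative doses and independent cultures.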